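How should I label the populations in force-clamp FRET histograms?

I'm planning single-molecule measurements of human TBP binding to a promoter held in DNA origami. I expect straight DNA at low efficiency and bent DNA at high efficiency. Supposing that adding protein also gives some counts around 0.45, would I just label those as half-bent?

Not on that evidence. TBP on origami clamps, with or without partner factors, produces a bump at 0.4–0.5 that you don't get with free promoter DNA. It might be a construct artefact, although genuine partial bending hasn't been ruled out. Omitting TBP won't help you assign it, because both the bump and the bending disappear.

Run the identical labelled duplex with TBP and no origami. If that has no bump, and yours stays the same size across origami conditions, model it as a third Gaussian with fixed area and label it a nuisance component.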